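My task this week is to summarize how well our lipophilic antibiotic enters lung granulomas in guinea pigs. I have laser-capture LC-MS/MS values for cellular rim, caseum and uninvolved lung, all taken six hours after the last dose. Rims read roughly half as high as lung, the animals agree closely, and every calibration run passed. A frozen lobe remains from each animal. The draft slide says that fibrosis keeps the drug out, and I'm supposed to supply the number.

Before blaming fibrosis, I have to know whether we recover this antibiotic equally from lesion and lung. Passing calibration doesn't tell me, since the spikes bypass cutting and the wait under the laser and were never bound in tissue. Similar animals can all share one bias.

So the frozen lobes come first. I'll pick out cellular granulomas, trim away adhering lung, and assay homogenates of lesions and lung separately. Each tissue gets a factor f, the geometric mean of the animals' laser-capture-to-homogenate ratios, with an interval. I'll check stability in both matrices too.

The number for the slide is the raw ratio × f(lung) / f(lesion), with an interval reflecting both factors. A twofold recovery advantage for lung would erase our apparent deficit, and anything larger would reverse it.

For caseum, I'll provisionally use the cellular factor and vary it. I'll label the adjusted values and note that whole granulomas only approximate rims. Until then, the slide should say that drug reaches all three regions and their relative levels are unresolved.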